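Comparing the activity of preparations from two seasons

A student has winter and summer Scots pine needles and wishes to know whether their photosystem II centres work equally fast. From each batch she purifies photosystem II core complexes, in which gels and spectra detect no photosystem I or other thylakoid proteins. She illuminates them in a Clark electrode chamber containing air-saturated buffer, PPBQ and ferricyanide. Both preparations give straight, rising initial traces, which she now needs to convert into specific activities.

Whether an oxygen slope represents water oxidation depends on what else is in the chamber. Whole pine thylakoids carry out a light-driven oxygen uptake, apparently around photosystem I, that persists with artificial acceptors and strengthens after cold acclimation. For those membranes, the assay must be brought to zero oxygen with nitrogen, both before and immediately after the sample goes in, or the seasonal loss will be exaggerated.

The student's samples are purified cores. Photosystem I and the other thylakoid components have been removed, and with them the machinery for that competing reaction. The standard assay in air is appropriate.

She should measure the initial slope under saturating light and correct it for drift in darkness. Specific activity, in µmol O₂ per mg chlorophyll per hour, is then slope (nmol/mL/min) × chamber volume (mL) × 60 ÷ chlorophyll (µg). With temperature and acceptor concentrations matched, she can compare replicate winter and summer preparations directly. Her conclusion will describe the isolated complexes, since purification does not preserve information about their abundance in the needle.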